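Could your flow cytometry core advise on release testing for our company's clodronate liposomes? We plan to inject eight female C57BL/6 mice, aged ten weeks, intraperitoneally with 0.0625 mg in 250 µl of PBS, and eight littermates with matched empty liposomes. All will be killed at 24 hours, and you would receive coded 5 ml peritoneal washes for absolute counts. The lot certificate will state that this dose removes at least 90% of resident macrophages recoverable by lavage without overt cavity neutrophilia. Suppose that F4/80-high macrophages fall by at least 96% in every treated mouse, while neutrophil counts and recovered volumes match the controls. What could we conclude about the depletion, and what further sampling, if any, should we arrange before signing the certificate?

My first concern is that a wash counts only free cells. Irritated peritoneal macrophages can adhere to the omentum or enter clots, disappearing from lavage without dying. Matched empty liposomes control for the injection and lipid load, although clodronate-induced death might itself make surviving cells adhere. But the certificate claims only removal of macrophages recoverable by lavage, which holds either way. Tissue sampling would answer a different question.

Could poor recovery explain the fall? I doubt it, with matching volumes, coded samples and an effect in every mouse. Absolute counts also exclude dilution by incoming cells. Could survivors simply have lost F4/80? Some dimming is possible, but near-complete loss of such a bright population is much better explained by clodronate's established action, and a shifted population should be visible on the same plots. Incoming F4/80-low monocytes would not be surviving residents.

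Then I consider the neutrophils, whose numbers reflect both recruitment and clearance. An early wave could have subsided by 24 hours, although removing macrophages should, if anything, slow their clearance. I therefore find the result reassuring, but specific to that time. Matching the controls would also mean little if both groups were inflamed, which the existing counts will reveal, since a quiet cavity contains very few neutrophils.

I would conclude, with high confidence, that this lot removes at least 90% of lavage-recoverable resident macrophages under the tested conditions, and I would arrange no further sampling. I would sign once the certificate specifies "at 24 hours" and the existing data confirm that neutrophils are low in absolute terms, as I expect they will be.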